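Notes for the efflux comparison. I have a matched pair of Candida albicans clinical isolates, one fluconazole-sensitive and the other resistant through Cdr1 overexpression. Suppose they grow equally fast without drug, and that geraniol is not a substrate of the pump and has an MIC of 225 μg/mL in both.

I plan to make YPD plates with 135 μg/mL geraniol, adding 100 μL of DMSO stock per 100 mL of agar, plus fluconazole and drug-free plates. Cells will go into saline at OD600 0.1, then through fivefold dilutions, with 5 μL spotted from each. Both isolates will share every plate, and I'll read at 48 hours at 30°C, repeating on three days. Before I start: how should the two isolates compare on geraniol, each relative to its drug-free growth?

The comparison turns on whether extra Cdr1 changes the geraniol exposure of the cell. Since geraniol is not a substrate and the MICs match, there is no evident route to protection. The plate concentration is 60% of the MIC, where partial inhibition is plausible. Equal MICs do not strictly guarantee equal responses below the MIC, but nothing given suggests that the curves diverge.

The solvent could in principle contribute inhibition that is credited to geraniol. However, 100 μL in 100 mL is only 0.1% DMSO, roughly tenfold or more below the levels that noticeably slow Candida albicans. Both isolates also receive the same amount, so only a strain-specific effect at this very low dose could distort the comparison. Adding 0.1% DMSO to the drug-free plates is tidy, but should change nothing.

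Geraniol is also somewhat volatile, so hot agar and prolonged drying could lower the effective dose. Because the isolates share each plate, such losses would alter the strength of inhibition for both without creating a difference. Adding the stock to cooled agar and using fresh, sealed plates will limit this.

The two isolates should therefore be inhibited to about the same extent relative to their drug-free growth, with spots fading at the same dilution or within about one fivefold step. The absolute effect may be modest by 48 hours. The clear separation should appear on fluconazole, where the Cdr1-overexpressing isolate will grow better at a concentration between the two isolates' MICs.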